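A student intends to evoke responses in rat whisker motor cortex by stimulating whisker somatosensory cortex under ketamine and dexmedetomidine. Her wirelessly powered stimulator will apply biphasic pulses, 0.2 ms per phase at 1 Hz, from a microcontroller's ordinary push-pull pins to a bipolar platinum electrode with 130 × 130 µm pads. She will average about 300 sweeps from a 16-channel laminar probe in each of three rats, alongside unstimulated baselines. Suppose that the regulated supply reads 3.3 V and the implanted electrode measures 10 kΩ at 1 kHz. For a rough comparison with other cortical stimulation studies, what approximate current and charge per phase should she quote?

I start from what was measured, which is a supply voltage and an impedance, so the current is inferred. Taking the pins to reverse the full supply across the electrode pair, I get 3.3 V divided by 10 kΩ, or 330 µA, and 66 nC over 0.2 ms.

Could the pins sag while the supply still reads 3.3 V? Push-pull outputs typically have resistances of tens of ohms and supply several milliamps comfortably. Even 100 Ω across both pins loses only 1%. The load would have to fall to around a kilohm before that mattered.

I also wonder about the platinum interface, which charges during each phase and makes the current decay. However, the 1 kHz measurement already includes that capacitance on a similar timescale. If I split the impedance equally between resistance and reactance, I get roughly 7 kΩ and 23 nF, delivering about 55 nC in the first phase. The waveform changes, but the charge remains close enough for a rough comparison.

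I would quote approximately 0.3 mA and 60 to 70 nC per phase (nominally 330 µA and 66 nC), described as estimates for 3.3 V voltage-controlled pulses based on the 1 kHz impedance.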